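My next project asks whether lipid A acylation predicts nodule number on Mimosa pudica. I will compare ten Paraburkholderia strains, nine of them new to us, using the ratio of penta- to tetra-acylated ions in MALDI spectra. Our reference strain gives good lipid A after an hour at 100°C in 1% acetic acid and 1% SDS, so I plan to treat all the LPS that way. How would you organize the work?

Establish that each strain cleaves before you measure any ratios. In a species of the neighboring genus Burkholderia, your treatment works on several strains and fails on another. I can't say whether your panel holds a similar case, but it is cheap to find out.

Treat a little of each LPS alongside the reference, then silver stain an SDS-PAGE gel of equal treated and untreated loads. Look for disappearance of the ladder or intact rough band. Give any holdout about four hours at 100°C in 2% acid and 2% SDS, checking hourly aliquots, and repeat at 4% each if required.

For those strains, compare spectra with an independent preparation hydrolyzed in 1 M acetic acid for 1.5 to 4 hours at 100°C. Even if they agree, run the reference under both ordinary and stronger conditions. Acyl loss would shift the very ratio you are studying. Watch also for loss of phosphate (80 Da) and aminoarabinose (131 Da).

Use the least severe effective treatment for each strain, and relate nodulation only to acylation differences beyond those the treatment produces.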